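Weeks after receiving a large dose of a slow calcium indicator, a mouse may develop seizures. Expressed in the brain's dentate gyrus, the indicator makes the neurons it monitors more excitable, possibly by buffering their calcium.

Bafilomycin blocks the last step of cellular recycling so that turnover can be measured. Yet it also boosts an initiating signal in fed control cells, probably through reactive oxygen species. Each tool changes its own reference condition.

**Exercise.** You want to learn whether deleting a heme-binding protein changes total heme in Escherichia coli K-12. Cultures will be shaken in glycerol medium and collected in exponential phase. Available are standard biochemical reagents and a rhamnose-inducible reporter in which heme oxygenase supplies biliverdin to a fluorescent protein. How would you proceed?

**Solution.** This reporter also intervenes in what it reports, by spending heme to make its signal. Uninduced cultures resemble the fed controls: apparently at rest, yet exposed. A drug can simply be withheld, however, whereas a promoter can leak. Unequal responses to the enzyme could pass for an effect of the deletion.

Do not treat uninduced cells as reporter-free. In Pseudomonas aeruginosa, a mutant can look heme-poor by fluorescence and chemistry, remain so without inducer, and prove heme-rich without the reporter. E. coli needs its own test. Grow both genotypes with induced reporter, uninduced reporter and no plasmid, then assay biomass-normalized heme chemically in all six groups. Base your answer on the plasmid-free pair.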